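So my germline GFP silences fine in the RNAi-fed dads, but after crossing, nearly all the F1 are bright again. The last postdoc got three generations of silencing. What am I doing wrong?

My first suspect is the cross. If the mothers are untreated GFP hermaphrodites, your bright F1 may simply be self progeny. Count the males: about half means mating worked, while almost none means selfing.

In the order I'd check:

1. The mothers are selfing. Use females such as fog-2, or fathers with a red marker. Put about ten males with three L4s and discard the first day's eggs.
2. The fathers started RNAi too late. A dark germline doesn't guarantee that sperm carry the signal. Start feeding their mothers at L4 and raise the sons on fresh RNAi plates with 1 mM IPTG.
3. The postdoc's design differed. Inheritance is often stronger through mothers and varies between reporters, so check which parent was fed and which carried GFP.
4. The worms are stressed or the stock has changed. Heat and starvation can reset silencing, so keep both parental strains fed at 20 °C for at least three generations, or thaw the originals.

Next time, run a marked cross alongside RNAi-fed hermaphrodites bleached onto OP50, with empty-vector controls. Image about 30 F1 per group, matching age, sex and exposure. If only the hermaphrodites transmit silencing, the paternal route is the problem. If neither does, remake the RNAi plates and use the postdoc's frozen strain. Measure intensity too, since partial silencing can look bright by eye.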